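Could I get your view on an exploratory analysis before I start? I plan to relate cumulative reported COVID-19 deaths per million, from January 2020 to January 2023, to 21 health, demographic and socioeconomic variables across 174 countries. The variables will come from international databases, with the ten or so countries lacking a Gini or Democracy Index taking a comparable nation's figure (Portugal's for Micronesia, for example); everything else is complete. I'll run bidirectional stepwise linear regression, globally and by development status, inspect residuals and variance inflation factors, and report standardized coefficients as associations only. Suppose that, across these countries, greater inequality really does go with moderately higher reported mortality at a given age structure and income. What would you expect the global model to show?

I'll size the borrowed values first. Ten countries out of 174 is about 6% of the sample, and some may lack only the Democracy Index. If ten Gini values were each wrong by roughly one between-country standard deviation, unrelated to mortality, the slope would shrink by around 6%, perhaps 10% after adjustment for correlated predictors. Reversing a moderate association would require those few countries to have large, consistently aligned errors and extreme mortality residuals. Remote islands can have unusually low mortality, so some bias is possible, but I doubt they could outweigh the other 164 countries. Refitting without them would check that.

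Next I wonder whether stepwise selection could lose the signal. Taking a moderate association as a partial correlation of roughly 0.25–0.3, about 160 residual degrees of freedom give a t statistic of roughly 3–4, comfortably above usual entry thresholds. A closely correlated socioeconomic variable could displace Gini, but inequality is less redundant with income and age than most development indicators are. Its crude association could be flat or negative, because older, more equal countries reported many deaths. However, age structure should enter early, allowing the conditional association to emerge.

I would expect the global model to retain Gini with a modest positive standardized coefficient, roughly 0.15–0.3, alongside a stronger positive term for older age structure. The borrowed figures are unlikely to change its sign. Selection will make the p-values optimistic, and the smaller development groups may drop Gini through lower power, but the global result can reasonably be reported as an exploratory association with reported mortality.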